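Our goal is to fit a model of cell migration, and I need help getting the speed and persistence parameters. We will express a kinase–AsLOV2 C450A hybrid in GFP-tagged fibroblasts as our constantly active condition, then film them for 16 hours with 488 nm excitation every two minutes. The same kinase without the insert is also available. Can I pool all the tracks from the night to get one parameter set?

Before pooling, establish that filming leaves the kinase's activity alone. Your GFP excitation is blue light that AsLOV2 absorbs, and C450A is no assurance against a response. With that very mutation, an AraC hybrid in *E. coli* goes from active to off under 16 hours of sustained blue light at approximately 6 W/m².

Brief pulses on a mammalian kinase need not have the same effect. But if extended exposure works by driving the mutant domain into its lit state, your cells could slow during the movie, and the model would absorb that as migration biology.

Prepare two dishes with the hybrid and two with the insert-free kinase. Film one of each using your exact power, exposure time and interval for the whole night. Keep the others under foil in the same chamber, allowing gas exchange. At the start and end, measure speed in all four with short recordings in red transmitted light.

If filming changes only the hybrid, it cannot serve as your constantly active condition under those settings. Pool the GFP tracks only if filmed and covered cells agree. Otherwise, track in red light and fit the model to those movies.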